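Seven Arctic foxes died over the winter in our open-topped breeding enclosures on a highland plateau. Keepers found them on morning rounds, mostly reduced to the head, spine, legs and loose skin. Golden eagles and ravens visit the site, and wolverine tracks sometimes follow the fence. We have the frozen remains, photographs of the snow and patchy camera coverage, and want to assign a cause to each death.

The procedure follows from how these remains form. An attacking eagle grips the neck and shoulders, causing wounds that bleed. The fox may bite back and retain feathers. Eagles and ravens can then strip it within hours, eating the wounds while the mouth contents survive. Counting only bleeding wounds therefore tends to miss eagle kills.

1. Because the best surviving evidence may be in the mouth, start there, before further handling of the head. Note whether the jaws are closed, since later entry of material is then less likely. Once thawed, open them and search the teeth, cheeks, tongue and throat. Photograph feathers in place, lift them with clean forceps and store them dry, separately from feathers found nearby. Keep foreign hair, though its value is untested.
2. Because skinning can contaminate wounds, sample their margins for DNA first. Then skin the head, neck and forequarters, concentrating on the nape, shoulders and underside of loose skin. Distinguish talon punctures with hemorrhage from paired canine marks with crushing.
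3. Inspect the skull. A fatal grip on the neck can leave it intact, so this cannot clear an eagle.
4. Feeding eagles can sever ribs, so seek tooth marks before blaming a wolverine. Either way, rib damage shows only feeding.
5. Foxes eat birds and ravens shed feathers, so obtain specialist or DNA identification.

It follows that talon wounds with hemorrhage warrant a finding of eagle predation. Eagle feathers in the mouth, with nothing indicating another killer, warrant probable eagle predation. Feeding signs alone leave the cause undetermined. An empty mouth excludes nothing, and good fat argues against starvation without proving predation.

The evidence behind these rules is thin and their error rates are unknown, so apply no correction factor. Check assignments against tracks, struggle marks and images, and give totals with and without probable cases.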